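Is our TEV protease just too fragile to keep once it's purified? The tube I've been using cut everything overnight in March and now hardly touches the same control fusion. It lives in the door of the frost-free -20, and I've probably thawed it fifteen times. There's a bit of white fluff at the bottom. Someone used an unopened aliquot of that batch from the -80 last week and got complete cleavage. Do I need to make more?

No, you don't need to make more while there are aliquots in the -80. Last week's complete cleavage shows that the batch is fine. Your tube has almost certainly been damaged by fifteen thaws and the warming cycles of the frost-free freezer, and the white fluff is most likely aggregated protease. Throw it away, as it isn't worth rescuing.

Thaw a fresh aliquot on ice, spin it cold for five minutes at top speed, and divide whatever you don't need that day into single-use portions of 20 µL or more. Snap freeze those and return them to the -80, where TEV generally keeps for a year or longer. One extra freeze should do little harm, particularly with 10% glycerol in the buffer. If you prefer a stock you can dip into, keep it in 50% glycerol with 1 mM DTT in a manual-defrost -20, where it will stay liquid.

For your next digest, use about 1 mg of TEV per 50 to 100 mg of fusion overnight at 4 °C, and run your control fusion alongside. Any samples that the old tube failed to cut can simply be spun and given fresh enzyme, provided the protein is still in good condition.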